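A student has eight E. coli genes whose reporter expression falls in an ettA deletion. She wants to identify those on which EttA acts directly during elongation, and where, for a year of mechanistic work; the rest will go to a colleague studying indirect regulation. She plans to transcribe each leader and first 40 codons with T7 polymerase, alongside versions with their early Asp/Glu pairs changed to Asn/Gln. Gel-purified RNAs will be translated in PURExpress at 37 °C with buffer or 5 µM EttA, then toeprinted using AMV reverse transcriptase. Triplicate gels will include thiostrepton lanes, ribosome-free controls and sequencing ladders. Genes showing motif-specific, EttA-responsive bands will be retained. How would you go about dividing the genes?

Let's follow a ribosome into one of these acidic stretches. In PURExpress it meets no cellular regulatory network, so a response to EttA that disappears with the Asn/Gln substitutions is good evidence of direct action. EttA needs ATP, but the system regenerates it, and 5 µM is reasonable against roughly 2 µM ribosomes. RNA structure could stop reverse transcriptase, but the ribosome-free lanes expose that, while thiostrepton identifies initiation complexes.

Now we ask whether that ribosome is still there when reverse transcriptase arrives. Primer extension takes minutes, and a band requires an appreciable share of messages to carry a ribosome at one position. A long, stable stall will show. A brief pause may clear. Acidic residues early in a nascent chain can also destabilise the ribosome, causing it to split or lose its peptidyl-tRNA. If EttA prevents that loss, it could directly increase protein output while leaving no band in either lane, because the ribosome falls off without EttA and moves on with it.

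None of the controls separates that outcome from indirect regulation. We would risk selecting genes for the stability of their stalled complexes and giving away real targets. Finished protein, however, accumulates however fleeting the intermediate is.

I would make one addition before dividing the genes: translate all eight as reporter fusions in PURExpress, with original and substituted motifs, with and without EttA, and measure product formation. We keep genes showing motif-dependent stimulation and use toeprints to locate the event where possible. Genes that respond without a band remain likely direct targets with an unmapped site, and motif-independent responders remain unresolved. Those responding in neither assay go to the colleague as provisionally indirect. I am fairly confident that a missing toeprint alone is unsafe grounds for handing a gene over, though I cannot say how many would be misassigned.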